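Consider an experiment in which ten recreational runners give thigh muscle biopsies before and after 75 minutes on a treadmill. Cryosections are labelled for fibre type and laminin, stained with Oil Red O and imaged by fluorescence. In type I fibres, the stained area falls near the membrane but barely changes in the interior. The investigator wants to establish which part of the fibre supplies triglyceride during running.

These images cannot settle the question. Oil Red O shifts signal towards the periphery, possibly because its background hides droplets and it stains membrane lipids. Depletion throughout a fibre can therefore look purely peripheral, even in every runner.

Confirm the pattern with electron microscopy or BODIPY 493/503, which reveals roughly twice as many droplets. For BODIPY, mount paired biopsies on one slide, fix them, and label fibre type and laminin. Stain for 20 minutes in darkness and image within about a day, exciting at 488 nm and reporting the emission window.

Measure at least 13 fibres per type per biopsy. Separate the centre from a peripheral band, trying both 2 µm and 5 µm. With uniform thresholds, calculate content as 100 × stained area / region area, then test the region-by-time interaction. Similar losses in both regions would undermine the original reading.

The evidence favouring BODIPY is limited, and it may have biases of its own. Without confirmation, however, report only changes in staining and state that central depletion may have been missed.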